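Setting a sample aside does not stop the processes inside it. Neutrophils, the bacteria-killing cells of blood, continue towards programmed death after collection. Cattle blood refrigerated from morning to evening therefore yields fewer healthy neutrophils, and more dying ones, than the animal supplied.

A finished PCR can also move on. Some fragments gain a surplus base over days of storage, probably from surviving Taq polymerase, so the correct peak shrinks while its neighbour grows. In each case, a late look undercounts what was first present.

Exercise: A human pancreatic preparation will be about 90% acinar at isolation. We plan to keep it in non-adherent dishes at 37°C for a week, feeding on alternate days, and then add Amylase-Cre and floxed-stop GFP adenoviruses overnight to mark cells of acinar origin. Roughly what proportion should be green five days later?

Solution: A week separates preparation from labelling, with nothing to stop the initial population from turning into another. Amylase-expressing cells are the shrinking peak, and duct-like cells the growing one. Since Cre requires the amylase promoter, labelling will badly understate acinar origin. The analogy cannot supply a number, but for these cells expect under 5%.

Nor would the examples suggest refrigeration, which fails in both. It is a particular property of human acinar cells that cold preserves their identity while leaving them open to adenovirus. Even fresh cells label better after a cold night with virus than after a warm one. On isolation day, therefore, add each vector at a multiplicity of 100 in serum-free medium and hold overnight at 4°C. Wash, culture at 37°C in 5% serum, and expect nearly 30% green cells after five days if they are plated directly; in non-adherent dishes, that yield needs confirming.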